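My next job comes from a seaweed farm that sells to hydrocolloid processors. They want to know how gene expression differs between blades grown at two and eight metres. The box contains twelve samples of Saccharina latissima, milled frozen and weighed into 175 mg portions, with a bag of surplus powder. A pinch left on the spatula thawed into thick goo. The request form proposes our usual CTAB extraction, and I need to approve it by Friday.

Goo alone doesn't settle the chemistry, so I should think about lineage. Choosing CTAB just because tissue is full of polysaccharide goes wrong with agar-producing reds such as Gracilaria. They have fewer interfering compounds, and a fast guanidine and silica column preparation gives several times more RNA, generally less degraded.

The label says Saccharina, though, which is a kelp and therefore brown. I am dealing with alginate and phenolics, the likely causes of poor column recovery in this group. CTAB is the right starting point, and I'll approve the form as written.

I'll lyse the frozen powder in CTAB buffer, extract with chloroform and no phenol, and precipitate the RNA from the aqueous phase with lithium chloride. Then I'll wash the pellet, dissolve it and remove DNA with DNase. Several micrograms per portion is a reasonable hope, though season and condition could shift that.

As with any new species, three portions of the surplus go first. If they supply enough RNA and the 28S/18S ratio reaches 1.0, the twelve farm samples follow.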